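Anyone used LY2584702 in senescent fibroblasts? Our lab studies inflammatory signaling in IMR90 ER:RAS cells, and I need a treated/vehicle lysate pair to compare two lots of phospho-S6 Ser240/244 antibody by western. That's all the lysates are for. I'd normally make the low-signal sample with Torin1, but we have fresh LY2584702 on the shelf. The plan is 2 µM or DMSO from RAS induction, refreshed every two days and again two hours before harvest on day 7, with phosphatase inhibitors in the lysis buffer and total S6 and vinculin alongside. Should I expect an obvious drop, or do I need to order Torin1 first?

LY2584702 inhibits S6K1 at low nanomolar concentrations as an isolated enzyme, and suppresses S6 phosphorylation in cells at roughly a tenth to a few tenths of a micromolar. At 2 µM you are about tenfold above the cellular half-maximal concentration. Loss of compound over a week matters little with fresh stock, replacement every two days and a final dose two hours before harvest. The phosphates on S6 turn over in tens of minutes, so that last exposure alone should remove much of the signal.

The main biological risk is that another kinase keeps the sites occupied. RAS strongly drives ERK and RSK, but RSK acts mainly on Ser235/236, whereas your antibodies recognize Ser240/244, which depends on the S6 kinases. Incompletely inhibited S6K2 could leave a residual band, and prolonged treatment can increase upstream signaling through loss of feedback. That extra drive still has to pass through kinases facing freshly added inhibitor, so it is unlikely to restore the vehicle level. RAS-induced senescent cells also maintain active mTORC1, which should give you a strong starting signal.

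Seven days of treatment could alter the secretory phenotype or ribosome content, but those effects have little bearing on this use. Both antibody lots will see the same two lysates, total S6 and vinculin will distinguish reduced phosphorylation from reduced protein or uneven loading, and the phosphatase inhibitors will protect the high sample during lysis. Even if a quarter of the signal survived, a fourfold difference would be far larger than ordinary lane-to-lane variation and enough to show whether the lots behave alike. Torin1 might give a fainter low band, but the comparison does not require a blank lane.

You should expect an obvious drop. Go ahead with the LY2584702 as planned, without ordering Torin1.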